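Between the third and seventh days of culture, T cells carrying an HIV reporter can show a steep fall in integrated copies per cell. Cells that express viral genes are probably outgrown, so the later sample is a poor record of how much integration occurred.

A kanamycin culture of the bacterium Rhodopseudomonas palustris can also end up mostly without its plasmid, possibly because the drug kills plasmid-free cells too slowly. A good expression construct then looks weak. Both endpoints appear to confound what was done with which cells persisted.

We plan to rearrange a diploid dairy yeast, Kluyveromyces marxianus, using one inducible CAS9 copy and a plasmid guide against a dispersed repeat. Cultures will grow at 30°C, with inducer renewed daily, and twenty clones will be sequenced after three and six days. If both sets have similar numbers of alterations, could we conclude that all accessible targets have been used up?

Only lineages that endure a long, damaging treatment get counted here, and endurance often means having switched the treatment off. Like the plasmid, CAS9 may be missing from the cells finally sampled. Alterations would then level off with plenty of targets left, and saturation would be the wrong conclusion.

Diploid baker's yeast adds something that selection alone wouldn't tell us. Survivors of continuous cutting have mostly lost CAS9, but still bear about three alterations each, probably because cutting opens that exit. Hours of induction yield as much as days, with far less death. To find out whether this holds in K. marxianus:

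1. Add a pulse of two to four hours, and measure survival under each regimen.
2. Plate about a thousandfold more cells after continuous induction.
3. Remove the guide plasmid, genotype CAS9, and sequence negative clones too, checking for intact targets.
4. List CAS9-removing events separately, and estimate rates only from the pulse.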